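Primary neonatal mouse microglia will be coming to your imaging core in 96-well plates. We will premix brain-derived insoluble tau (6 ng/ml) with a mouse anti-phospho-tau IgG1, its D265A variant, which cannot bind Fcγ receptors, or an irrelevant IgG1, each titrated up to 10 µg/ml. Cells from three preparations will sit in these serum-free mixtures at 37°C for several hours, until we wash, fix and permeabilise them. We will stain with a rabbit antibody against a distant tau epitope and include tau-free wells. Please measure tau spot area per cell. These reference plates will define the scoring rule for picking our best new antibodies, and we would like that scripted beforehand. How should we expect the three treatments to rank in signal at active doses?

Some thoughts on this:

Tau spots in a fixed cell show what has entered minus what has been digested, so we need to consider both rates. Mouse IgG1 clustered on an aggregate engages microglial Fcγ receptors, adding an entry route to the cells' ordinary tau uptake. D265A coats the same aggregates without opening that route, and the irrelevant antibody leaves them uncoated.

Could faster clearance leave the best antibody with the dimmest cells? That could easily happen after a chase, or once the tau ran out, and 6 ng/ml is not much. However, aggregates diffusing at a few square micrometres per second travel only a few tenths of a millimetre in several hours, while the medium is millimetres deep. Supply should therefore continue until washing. But does a continuing supply guarantee brighter cells? Under steady feeding, the internal pool approaches the entry rate divided by the rate constant for digestion. Fcγ receptor engagement could raise both, and several hours may be ample for digestion to matter. Either ranking is therefore possible.

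We cannot work out the winner from this design, and have to rely on what has been measured in such cultures. At low tau doses, primary microglia usually hold less stainable tau when the IgG1 can engage their receptors. When it cannot, coated tau still enters but seems to be cleared poorly, and the signal can roughly double relative to control.

The likeliest order is thus intact antibody lowest, irrelevant IgG1 in the middle and D265A highest. We should score one minus the ratio of candidate signal to matched irrelevant control, after background subtraction, within each preparation. Support for this direction is narrow, so before locking the script we should check on the reference plates that the intact antibody lowers staining and that D265A loses that effect.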